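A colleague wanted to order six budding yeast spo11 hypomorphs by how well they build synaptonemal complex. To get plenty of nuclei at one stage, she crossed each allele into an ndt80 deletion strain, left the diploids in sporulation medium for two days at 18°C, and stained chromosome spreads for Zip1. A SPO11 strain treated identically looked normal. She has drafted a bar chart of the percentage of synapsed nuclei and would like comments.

The chart may put the alleles in the wrong order. Prolonged ndt80 arrest lets some severe hypomorphs form complex in nearly every nucleus, probably through continued breakage, while others barely improve. Identical treatment therefore cannot cancel the bias, and a normal SPO11 control cannot reveal it.

Repeat the comparison in NDT80 diploids at one temperature, harvesting each at the prophase peak found in a pilot time course. Match stages by co-staining for Red1. Among at least 100 Red1-positive nuclei per sample, report the fraction with two or more Zip1 lines.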